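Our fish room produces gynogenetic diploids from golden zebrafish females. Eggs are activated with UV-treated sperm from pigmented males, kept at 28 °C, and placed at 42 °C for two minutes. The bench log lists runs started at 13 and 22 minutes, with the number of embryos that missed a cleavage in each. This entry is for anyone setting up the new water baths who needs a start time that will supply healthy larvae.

1. Begin with 18 minutes. Embryos tolerate heat best in the roughly two minutes between pronuclear fusion and first prophase. Both logged times double the genome but miss this gap.
2. Fix unheated, synchronously fertilized embryos every two minutes from 10 to 30 minutes. Stain DNA, α-tubulin and γ-tubulin to locate the end of fusion, since local timing can shift.
3. Heat siblings from several clutches at two-minute steps around that point, including the logged times. Wider steps can skip the peak. Use mesh-bottomed tubes for sharp temperature changes.
4. At 35–45 and 50–60 minutes, collect embryos one division behind controls. Keep one-cell and two-cell stalls, because either can thrive. Reject irregular cleavage and acellular patches.
5. Check morphology at one day and swim bladders at five to seven days, because most clean stalls can still fail.
6. Compare healthy larvae per embryo treated, keeping the counts from every step. Support for 18 minutes comes from few embryos, and a higher yield per egg is unproven.
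7. Verify 50 chromosomes and golden pigmentation to exclude haploids and paternal contribution.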